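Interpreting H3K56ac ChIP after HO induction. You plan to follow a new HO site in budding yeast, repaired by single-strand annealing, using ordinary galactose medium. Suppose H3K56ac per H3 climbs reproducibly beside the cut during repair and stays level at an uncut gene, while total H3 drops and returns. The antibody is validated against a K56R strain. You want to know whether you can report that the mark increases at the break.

You can. Trouble arises when the ratio stays flat: at one transcribed HO site repaired this way, sirtuins keep H3K56ac from building up, and a negative result calls for cultures with and without nicotinamide. Your ratio would already be rising in untreated cells, so whatever deacetylation occurs is not hiding it, and you need no drug to see the mark. Plot (H3K56ac IP/input)/(H3 IP/input) relative to the pre-cut value for both loci. Cite the fall and return of total H3 as the evidence for reassembly, and report the local increase as measured.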